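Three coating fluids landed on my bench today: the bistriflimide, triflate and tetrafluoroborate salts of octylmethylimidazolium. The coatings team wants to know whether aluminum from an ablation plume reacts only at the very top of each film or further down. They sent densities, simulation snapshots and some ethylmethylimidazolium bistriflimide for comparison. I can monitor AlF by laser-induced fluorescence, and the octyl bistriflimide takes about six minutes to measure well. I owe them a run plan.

The biggest decision is what signal to expect, and I will take that from each anion's measured response. Relative to bistriflimide with the same cation, I start at r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. The snapshots cannot supply these numbers. Changing the anion can move the yield more than tenfold even at similar exposure, so I could easily mistake weak triflate chemistry for buried fluorine. Any untested anion would need a pilot, allowing for a signal more than tenfold below its exposure prediction.

Averaging time scales as 1/r when signal shot noise dominates and 1/r² when background does. Tetrafluoroborate should take about six minutes. Triflate at 0.07 needs roughly an hour and a half or twenty hours.

I will begin triflate near 42 J/cm² at 532 nm, since it may be unquantifiable near 11. Every sample will alternate with the reference at identical fluence. I will integrate over ablation–probe delay and cut off before wall-scattered AlF comes back. If anything is unexpectedly weak, I will repeat it with independently sourced liquid verified by proton and fluorine NMR.

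For depth, I will measure at both fluences where possible and compare yield ratios with two limits. One is the ratio of bulk fluorine number densities. The other is the ratio of fluorine's shares of solvent-accessible area, counting only atoms first struck by a 0.18 nm radius probe dropped along the beam direction.

I expect bistriflimide and tetrafluoroborate nearer the bulk limit. Even within the bistriflimide pair, the octyl chain should cut yield much less than exposure, probably because fast projectiles penetrate the alkyl layer. Movement toward the surface limit at lower fluence would suggest shallower sampling. A yield far below both limits points to chemistry.

My starting figures cover few salts on one apparatus, and the reactive plume species is unknown, so I will replace them with local values as I go.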